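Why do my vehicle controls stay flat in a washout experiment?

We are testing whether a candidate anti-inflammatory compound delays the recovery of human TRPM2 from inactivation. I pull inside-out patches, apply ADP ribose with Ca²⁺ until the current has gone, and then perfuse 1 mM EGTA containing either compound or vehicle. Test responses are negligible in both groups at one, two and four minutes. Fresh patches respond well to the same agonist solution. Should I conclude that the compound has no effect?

Two flat traces are what you get when the wash itself prevents recovery, leaving nothing for a drug to slow. Calcium favors inactivation, so the inactivated channel must bind it more tightly. In human TRPM2, that binding seems strong enough for the 1 nM or so remaining in 1 mM EGTA to hold the channel there. Recovery runs at approximately k₀/(1 + [Ca²⁺]/K), where k₀ is its Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. You cannot judge the compound yet.

First, and above all, get the wash into the low picomolar range. Combine 140 mM Na-gluconate, 10 mM PIPES and 10 mM of the chelator CDTA, and set pH 7.1 with NaOH. Add no Mg²⁺, as it competes with Ca²⁺ for CDTA, and no ADP ribose, as it reinforces inactivation. Simply adding EGTA helps little. Free Ca²⁺ is about the chelator's apparent Kd times total contaminating Ca²⁺ over unbound chelator, so ten times more buys only a tenfold drop.

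Second, use 1 mM EGTA in the pipette, with 10 µM dioctanoyl-PIP₂ and 200 µM AMP in each bath solution. These additions preserve PIP₂ and silence TRPM4-like background.

Third, inactivate using 32 µM ADP ribose plus about 110 µM free Ca²⁺. With fast perfusion, deliver just a few 1–2 s test pulses over washes of ten seconds to several minutes. Restored channels shut down again unusually rapidly, so frequent testing hides recovery.

Fourth, validate with vehicle. Wash one patch in EGTA and then for the same time in CDTA. Current returning only after CDTA points to trapped Ca²⁺. Check the rig with zebrafish TRPM2, which recovers readily.

Finally, fit normalized peaks against total wash time minus pulses, and compare both time constant and plateau between groups.

Even controls will recover only partly. The supporting human evidence is qualitative, picomolar Ca²⁺ is an estimate, and CDTA might extract structural metals. A drug effect here may not carry over to cells, where Ca²⁺ is much higher.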